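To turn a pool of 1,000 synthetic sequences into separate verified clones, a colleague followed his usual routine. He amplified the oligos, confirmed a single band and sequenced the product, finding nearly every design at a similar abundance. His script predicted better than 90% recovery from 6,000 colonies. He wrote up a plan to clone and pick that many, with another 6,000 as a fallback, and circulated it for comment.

The main weakness is that the script samples the PCR product, while the picker will sample transformants. Cloning can change proportions drastically, even for inserts of one length. Such a forecast may run about ten to more than forty percentage points high, and the fallback would mostly collect duplicates, since depleted designs stay rare on every plate. That range rests on little evidence, the mechanism is unsettled, and some libraries clone evenly. He should allow for recovering half, then find out as follows.

1. Count the independent transformants and make sure they greatly outnumber the picks. Limit liquid outgrowth, which multiplies siblings without adding designs.

2. Before any picking, scrape representative plates bearing many times 6,000 colonies and sequence the plasmids with minimal amplification. Keep other plates from that transformation to pick from. This measurement matters more than anything else in the plan.

3. Downsample the amplicon and plate reads to the same depth and compare them. Poor correlation, vanished designs and a rise in the Gini coefficient, a measure of inequality, all point to skew.

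4. Sequence a few dozen clones individually to estimate u, the share of picks that are pure and readable, and q, the share of those that are perfect. This pilot is too small to establish coverage.

5. For each design with plate frequency p, compute 1 − (1 − u·p·q)^N, its chance of recovery in N picks. Average over all 1,000 designs, entering zero for those not seen.

6. Read the required N from that curve. If it flattens short of the goal, try an independent cloning or have the absent designs synthesized as a smaller pool.

7. Pick in rounds and plot distinct perfect designs against total colonies. Update the forecast if the count lags, and stop once finding another design costs more than remaking it.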